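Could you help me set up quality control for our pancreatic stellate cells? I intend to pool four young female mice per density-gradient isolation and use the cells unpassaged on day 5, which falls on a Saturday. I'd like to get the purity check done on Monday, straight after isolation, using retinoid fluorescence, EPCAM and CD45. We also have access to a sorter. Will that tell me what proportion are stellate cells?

No. Day-5 cultures from such mice contain mesothelial cells, and your panel misses them. They generally lack EPCAM and CD45, and retinoid signal alone does not exclude them. A small carry-over may also expand during the week, so the count that matters is Saturday's.

Use Monday for sorting. Chill the fresh isolate on ice for 5 minutes, label it with anti-SCA1-PE and anti-F4/80-PECy5, and keep the retinoid-positive (indo-1 violet channel), F4/80-negative, SCA1-positive fraction. The SCA1 gate is what selects against mesothelium. Sorting may activate the cells, so handle all comparison groups alike.

Plate some cells on chamber slides beside your dishes, and feed both on Wednesday and Friday.

On Saturday, give the slides 15 minutes in 4% paraformaldehyde and 5 minutes in 0.4% Triton X-100. Leave them overnight at 4°C in GPM6A and SCA1 antibodies, along with a mesothelial positive control. On Sunday, add secondaries for 2 hours at room temperature. Record GPM6A-positive mesothelial cells and SCA1-positive fibroblasts as percentages of all nuclei, and use those as your quality-control figures.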